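One or two bright blobs may hold all the fluorescent parkin protein that a cell has recruited to its damaged mitochondria. A drug that reduces recruitment can leave those blobs smaller and fainter but just as numerous, so software that counts them understates the drug's effect.

Colony counts can move for the opposite reason. An enzyme that loosens a staphylococcal biofilm probably increases colonies simply by separating cells that would have grown as one, which can obscure improved antibiotic killing. In both assays, the number obtained depends on how the material is parcelled as well as how much exists.

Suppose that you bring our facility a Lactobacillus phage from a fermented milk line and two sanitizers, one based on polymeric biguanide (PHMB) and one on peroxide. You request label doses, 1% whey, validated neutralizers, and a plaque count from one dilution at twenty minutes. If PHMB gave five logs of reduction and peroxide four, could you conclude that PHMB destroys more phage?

That ranking assumes that both treatments leave survivors parcelled alike. A plaque corresponds to the blob or colony, and phages to its contents. Whereas the biofilm enzyme takes parcels apart, PHMB can assemble them, clumping intact phages so that plaque loss exceeds true inactivation. The evidence is qualitative and comes from other phages, so for yours this is a suspicion. Still, clumps of ten could in principle explain the whole lead, and neutralizer validation would not detect them.

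Before ranking the products, ask us for three trials sampled at 0, 2, 10, 20 and 30 minutes, each with a full tenfold dilution series. Counts should track the dilutions, and titers should never recover by more than the water control varies. If they repeatedly rise and fall erratically, we will report inactivation as unquantifiable and give the highest well-supported titer at or after twenty minutes as minimum survival. Otherwise we will report a reduction in plaque-forming units, and recommend electron microscopy before you credit PHMB with destruction.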